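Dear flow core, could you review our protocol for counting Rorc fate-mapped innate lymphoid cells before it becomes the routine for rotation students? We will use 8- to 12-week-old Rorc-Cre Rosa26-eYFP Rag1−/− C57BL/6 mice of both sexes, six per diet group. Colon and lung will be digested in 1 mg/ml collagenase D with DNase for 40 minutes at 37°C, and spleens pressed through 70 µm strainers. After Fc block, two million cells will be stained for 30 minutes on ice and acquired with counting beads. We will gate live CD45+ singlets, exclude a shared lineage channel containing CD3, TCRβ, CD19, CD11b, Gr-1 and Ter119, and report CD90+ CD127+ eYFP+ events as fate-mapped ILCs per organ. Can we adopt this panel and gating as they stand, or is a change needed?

The main threat to an Rorc fate map is normally the T cell, which expresses RORγt in the thymus, stays eYFP positive for life and can carry both CD90 and CD127. Any T cell that stained weakly for its receptor after digestion would fall into the ILC gate. In Rag1−/− mice, however, precursors cannot rearrange their receptors and arrest before maturity, so that contaminant is absent. CD3, TCRβ and CD19 are largely redundant but harmless, and extra T cell markers would add nothing.

The next question is whether a genuine ILC would be discarded. An ILC3 that has lost RORγt and acquired NK1.1 keeps its eYFP, and because the lineage channel contains neither NK1.1 nor NKp46, it is retained. Some ILCs contain CD3 chains internally, but antibodies applied to intact cells on ice cannot reach them. CD11b removes myeloid cells and mature NK cells, neither of which is the target. Autofluorescent lung and colon macrophages could mimic eYFP, but they would also have to pass the lineage, CD90 and CD127 gates, which makes meaningful contamination unlikely.

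Preparation exposes colon and lung cells to 40 minutes of warm enzyme that splenic cells never meet. Collagenase D has low contaminating protease activity, though, and these are ordinary conditions for recovering ILCs with usable CD90 and CD127 staining. Recovery will differ among organs, but diets are compared within each organ under the same treatment. The cells are also stained without fixation or permeabilization, so soluble eYFP stays inside them. Staining only two million cells is compatible with reporting totals, since bead counts are scaled by the fraction of the organ sampled as usual.

Finally, some intestinal ILCs express little CD90, and eYFP records past rather than current RORγt expression. These would matter for a claim about every ILC3, but the stated readout is a conventionally gated, fate-mapped population and is labelled accordingly.

The panel and gating can be adopted as they stand, with high confidence for these mice and this readout.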